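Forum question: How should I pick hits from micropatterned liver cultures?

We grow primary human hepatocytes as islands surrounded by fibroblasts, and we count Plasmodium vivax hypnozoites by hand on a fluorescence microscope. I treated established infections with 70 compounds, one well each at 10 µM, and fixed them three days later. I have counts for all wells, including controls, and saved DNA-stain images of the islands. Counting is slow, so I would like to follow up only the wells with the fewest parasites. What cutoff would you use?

Best answer: Use about 75% inhibition for healthy wells, but also follow up every well that lost roughly 20% or more of its hepatocyte nuclei, however many parasites it contains.

You count a damaged hypnozoite until it is cleared, and clearance appears to need a healthy hepatocyte. As the dose rises, counts can fall and then climb back when the host is injured. A selective compound that works well below 10 µM could therefore sit at the bottom of your ranking.

1. Count hepatocyte nuclei in your saved images, leaving out fibroblasts, and compare them with vehicle.
2. Calculate inhibition as 100 × (vehicle − test)/(vehicle − positive control). Ideally, vehicle wells hold 40–50 hypnozoites. Nigericin at 200 nM is a suitable control.
3. Advance the nontoxic hits and mark all toxic wells as unresolved. Low counts in those wells are doubtful too, since even 15–20% nuclei loss can accompany nonspecific reductions.
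4. To spare your eyes, retest the toxic compounds at just 1 and 0.1 µM first. Expect most to be nonselective.
5. Confirm candidates in duplicate with about twelve threefold dilutions from 50 µM. Count nuclei again, because single wells often miss toxicity.
6. Find CC20, the concentration causing 20% nuclei loss, or report a bound. Fit a sigmoid without the points that show both toxicity and rebound, since they can distort the EC50 and understate maximum inhibition. Leave them on the plot.
7. Accept only reproducible inhibition at doses with no nuclei loss. A threefold gap between toxicity and parasite EC50s is insufficient by itself.

The rebound has been seen on one platform and its mechanism is unproven, so check whether it tracks host damage in your islands. If it does not, look for precipitation, dispensing faults or counting errors. Suspected slow-clearing compounds also need a later readout, around days 12–20.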